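Extra sleep, then a dip: I've been reading about flies whose "brain" neurons are activated genetically, giving what looks like a tidy rebound. The genetic driver also labels nerve cord cells, which probably produce the dip. What strikes me is that an unnoticed second population can supply a pattern that makes perfect biological sense.

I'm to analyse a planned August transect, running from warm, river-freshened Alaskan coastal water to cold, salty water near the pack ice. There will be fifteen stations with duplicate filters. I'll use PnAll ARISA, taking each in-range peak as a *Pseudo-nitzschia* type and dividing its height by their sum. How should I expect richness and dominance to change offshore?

Like the fly workers, I'd be assigning everything a tool selects to the group on its label. If something else responds, and varies with conditions, its behaviour becomes part of my explanation.

The primers are my driver, and *Fragilariopsis oceanica* is my nerve cord, except that its contribution is established. It amplifies at 190 bp and favours cold, salty water. Even with an unchanging *Pseudo-nitzschia* community, I'd expect an extra "species" offshore and falling shares for the coastal dominants. That would read convincingly as ecological turnover. I can't predict the real gradient underneath.

So each peak needs an identity before it enters a calculation. I'll measure my sizing offset with sequenced products and keep 1 bp bins. Only confirmed targets will count towards richness or the denominator, with 190 bp plotted separately. Unidentified peaks may be other polar genera, so they get no genus name. I'll recalculate with them included, and sequence any that alter the offshore trend.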